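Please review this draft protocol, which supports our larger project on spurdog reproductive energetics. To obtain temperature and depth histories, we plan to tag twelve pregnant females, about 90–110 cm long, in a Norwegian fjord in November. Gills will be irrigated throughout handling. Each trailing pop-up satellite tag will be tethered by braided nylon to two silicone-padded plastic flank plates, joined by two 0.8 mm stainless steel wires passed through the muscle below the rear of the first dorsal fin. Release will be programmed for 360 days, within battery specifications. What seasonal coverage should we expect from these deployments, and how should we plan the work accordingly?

Your coverage will end when the animal, tag or attachment fails, whichever comes first. Battery life is within specification, and gill irrigation with cool November water should keep handling mortality low. Females of this size can plausibly carry a pop-up tag, although its drag has some energetic cost.

The attachment is harder to trust for a year. Your padded plates spread pressure on the skin, and two wires resist rotation, but a buoyant trailing tag still tugs on them with every tail beat. Even at an assumed half a beat per second, that is over fifteen million cycles in 360 days. Thin wire can fatigue or gradually cut through muscle, and stainless steel is vulnerable to crevice corrosion in oxygen-poor spaces under plates. Fouling will add drag in spring and summer. There is also a hazard particular to spurdog: a tether trailing from the first dorsal fin may, depending on its length, rub or snag on the second dorsal spine. I cannot calculate a retention time from these details, but losses after several months are plausible enough to govern the design.

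Those losses would fall unevenly across seasons. With every tag deployed in November, winter will be represented by nearly all your females, while summer and autumn will depend on whichever retain their tags. Those animals will also be later in a roughly two-year pregnancy, or will have pupped, and will have carried the load longest. An apparent seasonal shift could therefore partly reflect which females remain and their condition. Adding more November tags would preserve that imbalance.

You should expect good winter coverage, probably useful spring coverage, and a substantial risk of sparse summer and autumn records. I would deploy six tags in November and six in late spring, assuming you can catch pregnant females then, so that each season falls within about six months of a deployment. Enable premature-release detection so that shed tags still transmit their records, and build the annual picture from those overlapping tracks.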